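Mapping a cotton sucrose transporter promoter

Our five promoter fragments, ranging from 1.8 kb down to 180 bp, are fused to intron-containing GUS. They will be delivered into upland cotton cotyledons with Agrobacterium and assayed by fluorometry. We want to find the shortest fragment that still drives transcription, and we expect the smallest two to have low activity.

1. Start with LBA4404 for all five fragments. Expect roughly tenfold more activity than with GV3101 and fourfold more than with EHA105, which helps keep weak fragments from appearing inactive.

2. If infection stress would confound the map, use EHA105 with 0.01% Tween 20 throughout. This sacrifices signal but provokes less wound-responsive transcription.

3. Reserve Silwet L-77 for inadequate signal, because it also intensifies the wound response.

4. Test the smallest fragment against a promoterless control in the same strain first, because the evidence behind these ratios is limited.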